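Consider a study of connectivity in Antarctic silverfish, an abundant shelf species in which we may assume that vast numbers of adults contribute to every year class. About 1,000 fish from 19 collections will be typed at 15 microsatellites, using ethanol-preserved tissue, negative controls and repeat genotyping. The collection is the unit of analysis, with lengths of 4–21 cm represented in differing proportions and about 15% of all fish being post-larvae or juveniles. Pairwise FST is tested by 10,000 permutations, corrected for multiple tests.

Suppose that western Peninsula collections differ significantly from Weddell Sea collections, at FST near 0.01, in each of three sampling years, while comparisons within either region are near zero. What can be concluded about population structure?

The collections contain different mixtures of ages, since fish of 4–21 cm span post-larvae to adults. This can matter in marine species. If each year class comes from a few successful parents, cohorts differ in allele frequency by chance, and two collections dominated by different cohorts can appear to belong to different populations.

For that to explain an FST of 0.01, however, the number of parents would have to be small. The differentiation produced by one round of breeding is roughly 1/(2N), where N is the effective number of breeders, so it would take something like fifty per cohort. Even ten thousand would give only about 0.00005. With vast numbers contributing to every year class, the young fish are a faithful genetic sample of the adults that produced them, and their proportion in a collection makes practically no difference.

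The pattern of results agrees. Cohort effects would create differences among collections within a region and would shift from year to year. Here, collections within each region are alike despite their varied composition, while the same geographic contrast appears in all three years. The collections can therefore be analysed as planned.

The conclusion is that western Peninsula and Weddell Sea silverfish are genetically differentiated, and that the difference is stable over the period sampled. They do not form a single randomly mating population. An FST of 0.01 means that only about 1% of the variation at these markers lies between regions, but that is meaningful in an abundant marine fish, where drift is slow and modest exchange would erase the difference. It indicates restricted gene flow, although it does not require complete isolation. Within each region there is no detectable subdivision, which is consistent with mixing at that scale. The two regions are reasonably treated as separate population units.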